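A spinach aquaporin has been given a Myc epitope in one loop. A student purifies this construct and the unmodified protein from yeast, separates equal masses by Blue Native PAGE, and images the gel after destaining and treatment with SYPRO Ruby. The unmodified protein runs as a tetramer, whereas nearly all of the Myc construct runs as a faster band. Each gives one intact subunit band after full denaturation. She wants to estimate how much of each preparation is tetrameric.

Start from what makes a band visible. For oligomeric state i, the background-corrected signal is S(i) = k(i) × m(i), where m is protein mass and k is signal per unit mass. The tetrameric mass fraction is therefore

f = [S(4)/k(4)] / Σ[S(i)/k(i)].

On a native immunoblot, k depends on antibody binding. An insertion or a neighboring subunit can push k(4) toward zero while smaller forms remain bright. The unknown factors then cannot be cancelled, and judging assembly requires antibodies to both protein and tag, along with an activity measurement.

Here the signal comes from a general stain on purified protein. Epitopes play no part, so k is approximately equal across states and drops out:

f ≈ S(4) / ΣS(i).

The student should use ordinary densitometry. She integrates every band, subtracts local background, confirms linearity with a dilution series, and divides the tetramer signal by the lane total. A reproducibly lower f for the Myc construct means that less of it is tetrameric under these detergent and gel conditions.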